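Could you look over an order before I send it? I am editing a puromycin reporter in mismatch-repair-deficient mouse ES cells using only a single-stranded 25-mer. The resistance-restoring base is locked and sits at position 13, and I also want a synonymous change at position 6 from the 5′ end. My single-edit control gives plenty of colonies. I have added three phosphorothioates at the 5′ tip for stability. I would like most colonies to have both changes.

Move those three phosphorothioates to linkages 6–7, 7–8 and 8–9, and leave the rest unmodified. The threat appears to be an internal cut after annealing, which separates your synonymous change from the selected base. Protecting the tip cannot prevent that. Start the block right at position 6, because leaving a gap can forfeit roughly half the benefit. Adjacent protection can turn occasional double edits into the majority, but it is established for only one position. Try both versions and sequence resistant colonies before scaling up.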